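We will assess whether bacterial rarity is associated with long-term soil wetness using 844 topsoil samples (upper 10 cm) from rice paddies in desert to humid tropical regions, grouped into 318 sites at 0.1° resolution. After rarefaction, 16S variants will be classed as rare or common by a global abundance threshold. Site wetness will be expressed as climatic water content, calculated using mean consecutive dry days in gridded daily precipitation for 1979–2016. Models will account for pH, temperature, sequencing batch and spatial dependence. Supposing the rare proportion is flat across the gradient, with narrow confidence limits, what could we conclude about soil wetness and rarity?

I need to compare the water this index counts with the water these soils receive. An index built on consecutive dry days assumes that rain fills the soil, which then dries until the next rain. These samples come from rice paddies, where bunds, puddling and irrigation are used to prevent that drying.

Roughly, the upper 10 cm holds 30 to 50 mm of water when wet. With desert evaporative demand of perhaps 5 to 10 mm a day, unwatered topsoil would lose most of it within a week or two, so months without rain register as extremely dry. But a desert paddy may receive roughly 1,000 to 2,000 mm of irrigation per crop, against perhaps 100 mm of annual rain. It stays at or near saturation for three to five months per crop, much like a humid tropical paddy. The omitted input is around ten times the measured one, and it is largest where the index says the soil is driest.

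Fallow periods and rainfed fields will preserve some climatic differences, but their size depends on cropping frequency, drainage and water table. I therefore expect the real wetness range to be strongly compressed and poorly ranked by the index. Adjusting for pH, temperature, batch and location cannot restore that contrast, and narrow confidence limits only make the slope against the climatic index precise.

I would conclude that the rare proportion in these paddies varies little with rainfall-derived climatic wetness. I could not conclude that rarity is unrelated to soil wetness, because a flat line is likely even if wetness matters strongly. To test that, I would use measured moisture or annual flooding duration from irrigation records or radar, or sample unirrigated, unflooded soils across the same climatic gradient.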